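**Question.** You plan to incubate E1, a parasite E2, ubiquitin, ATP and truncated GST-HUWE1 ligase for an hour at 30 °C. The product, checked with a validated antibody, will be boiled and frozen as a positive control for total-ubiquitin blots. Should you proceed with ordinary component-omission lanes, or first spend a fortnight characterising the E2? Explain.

**Model answer.** Omission lanes remove an ingredient entirely, so they can make its mere presence look like a specific activity. Yeast added to gut cell layers similarly raise electrical resistance without necessarily tightening the layer, possibly just by settling on it.

Truncated GST-HUWE1 can indeed produce polyubiquitin with an E2 variant that cannot carry ubiquitin, while producing none without it. A claim of transfer would therefore need a thioester assay and a catalytically dead E2.

However, the error arises only when someone infers how the chains were made. This product will simply be boiled and used to show that a blot detects ubiquitin conjugates. Even if the E2 helps noncatalytically, the conjugates are real and serve that purpose.

Take the first option. Run the omission lanes, confirm the smear in the complete reaction, and freeze aliquots.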